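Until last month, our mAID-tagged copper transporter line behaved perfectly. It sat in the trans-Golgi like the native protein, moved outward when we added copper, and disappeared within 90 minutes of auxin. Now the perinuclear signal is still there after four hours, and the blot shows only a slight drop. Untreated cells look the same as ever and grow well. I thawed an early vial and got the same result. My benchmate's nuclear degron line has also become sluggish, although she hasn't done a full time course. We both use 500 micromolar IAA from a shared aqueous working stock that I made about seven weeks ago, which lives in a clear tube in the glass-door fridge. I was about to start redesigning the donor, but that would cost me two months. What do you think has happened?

Your IAA has almost certainly degraded. It breaks down in water and light, and that shared tube explains both the early vial failing and your benchmate's sluggish line. Leave the donor alone.

Make a fresh 500 mM stock in DMSO, or dissolve the sodium salt in water. Compare old and fresh at 500 µM in both lines, blotting at 0, 30, 90 and 240 minutes. I'd expect your 90 minute depletion to return. Store single-use aliquots in the dark at minus 20°C, and recheck any depletion experiments from the past month or so.

If fresh stock fails too, buy new powder or try 500 µM NAA, which is more stable. Only then would I check TIR1 expression.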